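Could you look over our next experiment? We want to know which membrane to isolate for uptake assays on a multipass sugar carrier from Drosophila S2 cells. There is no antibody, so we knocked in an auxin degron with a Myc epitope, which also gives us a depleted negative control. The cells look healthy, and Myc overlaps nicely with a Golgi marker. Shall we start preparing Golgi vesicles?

First make a matching knock-in with Myc alone, and choose your membrane from that line. A degron can hold most of a carrier in the Golgi while enough travels onward to keep cells healthy. Nobody knows how often this happens in flies, so co-stain both lines without auxin and compare the fraction of signal in each compartment. If they differ, provisionally follow Myc alone and confirm with another tag position. Keep the degron line for depletion if it behaves normally untreated, degrades efficiently and is rescued by degron-free carrier.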